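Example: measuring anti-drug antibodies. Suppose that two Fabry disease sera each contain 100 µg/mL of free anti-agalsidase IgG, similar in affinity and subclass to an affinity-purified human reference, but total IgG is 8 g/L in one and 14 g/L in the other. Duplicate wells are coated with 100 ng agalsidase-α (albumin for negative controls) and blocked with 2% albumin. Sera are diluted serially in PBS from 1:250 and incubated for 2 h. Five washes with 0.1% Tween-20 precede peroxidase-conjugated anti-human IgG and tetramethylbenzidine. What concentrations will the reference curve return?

An anti-agalsidase molecule begins among roughly 80 IgG molecules in one serum and 140 in the other. At 1:250, both samples contain 400 ng/mL of specific antibody, accompanied by 32 or 56 µg/mL of total IgG. Dilution in PBS leaves the antibody folded and free. Over the next two hours it diffuses to the coated surface and binds, and it then faces five washes and the conjugate incubation. Weak binders may depart, but reference molecules of similar affinity and subclass are retained and detected in much the same proportion.

The enzyme has a harder time, since adsorption to plastic and hours near neutral pH may distort some epitopes. However, catalytic activity is not required, and reference and serum antibodies meet the same coating. A substantial bias would require them to recognise markedly different sets of surviving epitopes, which is unlikely with a comparable human reference.

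The unrelated IgG could also stick to the well, particularly without detergent in the diluent, making the 14 g/L serum read higher. Yet it meets an albumin-blocked surface followed by detergent washes. The first dilutions will probably be near saturation, so quantification will occur further along the series. At 1:10,000, specific antibody is 10 ng/mL and total IgG is only 0.8 or 1.4 µg/mL. To inflate the result by 10%, unrelated IgG would have to register at roughly a thousandth of the efficiency of specific antibody, over and above what the albumin wells reveal. Residual sticking should ordinarily be smaller than that.

Both sera should therefore return about 100 µg/mL, within ordinary assay error of roughly 10 to 20%, after subtracting the albumin wells and correcting for dilution. Values should come from dilutions within the reference curve's working range, where the difference in total IgG should have no material effect.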